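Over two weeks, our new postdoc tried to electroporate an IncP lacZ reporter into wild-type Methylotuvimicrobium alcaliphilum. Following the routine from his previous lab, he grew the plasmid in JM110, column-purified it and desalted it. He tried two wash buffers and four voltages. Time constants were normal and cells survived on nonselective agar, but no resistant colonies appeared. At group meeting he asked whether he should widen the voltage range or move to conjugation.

Our review found that all his attempts shared one likely obstacle. JM110 lacks Dam and Dcm, so its plasmids carry neither methylation mark. Such DNA evades methylation-dependent nucleases in many bacteria, but in M. alcaliphilum it can prevent transformation altogether. The marks may protect sites that the recipient cuts, though this has not been shown. More voltages would leave that obstacle in place, and conjugation would take four to five weeks. We agreed on this plan.

1. Remake the reporter in TOP10 or DH10B, both of which are Dam⁺ Dcm⁺. This change matters most. INV110 is unsuitable too, as are B strains such as BL21, which lack Dcm.
2. Look up the source of every other prep to be used, and replace any whose host is unsuitable or unknown.
3. Pulse the reporter alongside a known replicating vector from the same host and a sample without DNA. Growth without DNA points to a selection or contamination problem. Success with only the known vector points to the reporter or its prep.
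4. Keep that DNA source while comparing washes, voltages and recovery periods. Begin with overnight recovery without antibiotic, then test shorter and longer times.
5. Run each condition about three times and confirm transformants by PCR. Calculate efficiency as colonies / (micrograms of DNA × fraction plated). If he uses 0.4 micrograms and plates a quarter, he divides his count by 0.1.
6. If the reporter still establishes poorly, consider a recipient cured of its native plasmid, which appears to compete with IncP vectors. Curing can improve conjugation by roughly two orders of magnitude, so mating into the wild type might disappoint as well. A benefit for electroporation is only inferred.

We cautioned that the host advice has a narrow basis, rests partly on genotypes, and leaves open whether Dcm alone is enough. He should measure efficiency in his own strain and test afresh for any other methanotroph.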